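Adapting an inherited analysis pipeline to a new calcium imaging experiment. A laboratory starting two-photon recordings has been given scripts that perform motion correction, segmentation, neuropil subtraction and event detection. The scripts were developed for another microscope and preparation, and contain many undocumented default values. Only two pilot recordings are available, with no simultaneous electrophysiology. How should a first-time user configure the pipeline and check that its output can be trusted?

Treat every default as unverified, and check the pipeline one stage at a time. Keep an untouched copy, move the parameters into one file, and tune on one pilot while reserving the other as a test. Start with frame rate per plane, pixel size and indicator decay time, since anything written in frames or pixels silently changes meaning between microscopes. Typical decay settings are about 0.7 seconds for GCaMP6f and 1.25 to 1.5 for GCaMP6s, with the jGCaMP8 variants generally shorter.

For motion correction, watch the registered movie at speed and plot the shifts. Shifts that hit a ceiling mean the limit is too low, while local warping calls for nonrigid correction. Cells that fade or change shape suggest axial movement, and those periods should be excluded.

For segmentation, set the diameter to match your somata, usually 10 to 15 µm in mouse cortex. Overlay the masks on mean and correlation images, and compare them with about 50 cells marked by hand, looking for misses, merges and dendrites.

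Start the neuropil coefficient at 0.7. Dips during population activity suggest oversubtraction, while nearly identical traces suggest too little. Use a running low-percentile baseline over about 60 seconds, and check the detector offset and any baselines near zero, which inflate ΔF/F.

Begin event detection at about three times a robust noise estimate, with a minimum duration suited to the indicator. Remove any inherited ΔF/F floor, which can discard real responses from a very fast indicator such as jGCaMP8f, whose peaks can be small at ordinary frame rates. Run the detector on inverted traces to estimate false positives, aiming for under 5%, and add synthetic transients to quiet stretches to see what it misses. Without electrophysiology, report calcium events rather than spike counts.

Finally, freeze the settings and run the second pilot, inspecting 20 random cells against the movie. Conclusions should survive neuropil coefficients from 0.5 to 0.9 and modest threshold changes. Run Suite2p as an independent comparison, and adopt it if the inherited scripts disagree in ways you cannot explain.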